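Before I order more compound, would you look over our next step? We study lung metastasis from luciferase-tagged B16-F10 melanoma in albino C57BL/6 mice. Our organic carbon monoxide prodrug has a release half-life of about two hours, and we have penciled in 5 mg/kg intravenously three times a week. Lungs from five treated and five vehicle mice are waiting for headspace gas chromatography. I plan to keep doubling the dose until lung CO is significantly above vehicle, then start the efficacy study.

Spend the compound on a tumor-response pilot, because that doubling could carry you well past an effective dose. Lungs naturally contain around 9 pmol/mg of CO, with enough scatter to bury a small, passing increase. You would need roughly three dozen mice per group to detect an extra 1 pmol/mg.

Check tolerability and carboxyhemoglobin in healthy mice, then try 2.5, 5 and 10 mg/kg three times weekly for two to three weeks. Little is known below 5 mg/kg, which makes the low arm useful. Add 15 mg/kg once weekly to test schedule. Start with about six tumor-bearing mice per group, and pair every regimen with its CO-depleted product, since vehicle cannot control for the leftover molecule.

From weekly images, fit log(signal) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations clustered by mouse. Agree beforehand to keep the lowest tolerated dose giving useful slowing and a 95% interval for d entirely below zero. Confirm with histology and a downstream marker. Lung CO should influence dosing only if it proves to track response in your model.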